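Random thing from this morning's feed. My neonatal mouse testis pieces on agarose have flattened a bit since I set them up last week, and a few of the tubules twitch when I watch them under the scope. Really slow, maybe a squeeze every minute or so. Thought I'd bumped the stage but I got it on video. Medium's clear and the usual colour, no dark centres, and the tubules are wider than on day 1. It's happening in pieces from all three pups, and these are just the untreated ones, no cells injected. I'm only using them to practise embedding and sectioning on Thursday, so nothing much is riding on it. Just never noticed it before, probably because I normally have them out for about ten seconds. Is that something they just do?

Yes, they do. Seminiferous tubules are wrapped in peritubular myoid cells, which are smooth-muscle-like and contract without any nerve supply. They mature over the first couple of postnatal weeks, so a slow squeeze after a week in culture fits nicely, and you'd easily miss it in ten seconds.

Some flattening is normal on agarose, and wider tubules, clear medium and no dark centres all suggest healthy pieces.

Carry on as planned for Thursday. Flat pieces are easy to tear or lose, so lift each with a little agarose attached and fix them together, and a touch of eosin during dehydration will help you find them in the wax. Keep the video, as it would make a good lab meeting slide.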